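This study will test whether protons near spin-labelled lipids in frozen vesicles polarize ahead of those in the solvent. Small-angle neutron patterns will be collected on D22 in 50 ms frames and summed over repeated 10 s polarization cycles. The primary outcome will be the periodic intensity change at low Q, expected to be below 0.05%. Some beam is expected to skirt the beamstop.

Conventional cycle-mean subtraction removes static scattering but retains this detector's own oscillation, which approaches 0.1% in leaked spots and probably spreads to low Q. We will therefore minimize leakage and exclude unchecked spots from normalization. A dilute vesicle blank, which sacrifices some signal, will share the sample's microwave cycle, trigger, frames, geometry and beamstop, with comparable statistics. After common scaling and mean subtraction, we will calculate both runs' cosine and sine coefficients at the cycle frequency. Assuming detector stability, the outcome will be sample minus blank for each coefficient at every Q.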